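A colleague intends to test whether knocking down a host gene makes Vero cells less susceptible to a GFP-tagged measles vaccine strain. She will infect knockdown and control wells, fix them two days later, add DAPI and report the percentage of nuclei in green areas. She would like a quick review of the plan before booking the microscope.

These images arise as infected cells turn green, fuse and eventually die. With another fusing virus, MHV-A59-GFP in L929 cells, some syncytia lack GFP, likely lost as cells die, and so are scored as uninfected. Nobody should assume that measles does the same, but she should check. She should locate her GFP peak with a time course, fix there, and detect tight nuclear clusters from DAPI alone. If GFP-negative clusters are plentiful in infected wells but scarce in equally dense uninfected wells, she should report syncytia too. If they are rare, her percentage stands.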